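When you test whether a metal rescues chytrid zoospores from a chelator, reading growth only during exposure can miss the benefit entirely. In broth cultures of *Batrachochytrium salamandrivorans*, neither zinc nor magnesium gives detectable rescue during five days in 20 µM 1,10-phenanthroline. Yet after four more days in plain medium, cultures that had either metal partly recover and outgrow those given chelator alone.

Why is unsettled. The metal may keep arrested spores alive, or it may only speed regrowth, for example by neutralising leftover chelator. Rescue also does not establish a metalloprotease target.

Whatever the cause, include a recovery phase:

1. Set up solvent-only, metal-only, chelator-only and combined wells, with metal present from the start, and replicate across independent harvests. Working doses are 100 µM ZnCl₂ or 20 mM MgCl₂. Higher zinc doses precipitate or impair growth. Don't count on calcium as a substitute.
2. Bracket the chelator dose, starting with 4, 20 and 100 µM phenanthroline. Of these, only 20 µM reveals the benefit in *B. salamandrivorans*. Expect unaided recovery from 4 µM, and none by day 9 from 100 µM, even with metal. These outcomes apply to five-day exposure in broth. After only 24 hours of exposure, spores resume development in plain medium even from 25–50 µM, without added metal.
3. Image the area covered on day 5. Even if nothing has grown, change every well identically to plain medium, using 1 mL in 24-well plates. Image again to check that spores remain.
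4. Image on day 9 with the same settings, and confirm that added area is developing sporangia rather than precipitate. This schedule works, but is not an established optimum.
5. Compare combined with chelator-only wells at each time. A beta mixed model that accounts for harvest, corrected for multiple comparisons, is a workable analysis.

The delayed benefit is known from one strain. It is absent in *B. dendrobatidis* at 20 and 100 µM phenanthroline, so an informative dose may not exist in every organism. Whether it holds for other strains, chelators or media is not established, so check in your own system. Skip the recovery phase only if growth during exposure is all you need to know.

Otherwise, decide after the recovery reading. If combined wells pull ahead only then, report improved recovery and keep that phase in your assay. If both groups regrow equally, try more chelator, and if neither regrows, try less. If there is still no gap, report no detectable benefit under those conditions.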